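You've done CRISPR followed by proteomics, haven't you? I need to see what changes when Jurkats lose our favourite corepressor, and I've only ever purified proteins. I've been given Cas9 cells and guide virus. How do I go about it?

I haven't done bench work myself, but I'd compare knockout pools by label-free DIA mass spectrometry. Talk to your core first.

- Infect four replicates each of two guides and a non-targeting control. With lentiviral biosafety approval, spin at 800 g for 60 to 90 minutes with 8 µg/ml polybrene.
- Select from 48 hours, typically with 0.5 to 1 µg/ml puromycin if that's your marker, until uninfected cells die.
- Harvest around days 5, 7 and 10, earlier if growth suffers. Responses fade in some systems as knockouts adapt or are outgrown, so check by western and submit the earliest harvest with clear corepressor loss and, ideally, a known target rising.
- Wash two million healthy cells three times in PBS, since serum proteins mask signal, and snap-freeze for the core to digest.

Trust changes shared by both guides. Freeze spare pellets for RNA too, since a corepressor's direct targets should generally rise as transcripts.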